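## More auxin receptor does not mean more depletion

When you set up inducible protein degradation, it is tempting to express the receptor as strongly as possible. In budding yeast with the auxin receptor OsTIR1(F74G), the very strong TDH3 (GPD) promoter depletes targets no better than the moderate ADH1 promoter. For some targets, including Vph1 and Sec63, it leaves a larger fraction of the starting protein. Stronger expression can also increase basal degradation, the loss of target before auxin is added. Choosing TDH3 to be safe can therefore worsen both your knockdown and your untreated control.

## Why extra OsTIR1 fails to help

TDH3 brings no gain because the receptor is already non-limiting with ADH1. Why depletion sometimes worsens is less clear. One possible explanation is that excess receptor occupies target and ubiquitin ligase separately instead of bridging them. Another is that it burdens the degradation machinery generally. A lower starting level can also make the same final amount look like a larger fraction.

## Setting and checking the receptor level

Integrate a single copy of OsTIR1(F74G) under the shortened ADH1 promoter (about 700 bp), tag the target's C-terminus with mIAA7-mNeonGreen, and induce with 0.5 µM adamantyl-auxin. The tag must face the cytosol or nucleoplasm. Targets such as Vph1 and Sec63 fall by about 90% in 30 minutes and over 95% in 60. Some basal loss remains, and other targets can be slower or plateau. The extremely abundant Fba1 loses at most about half in two hours, and TDH3 does not rescue it.

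To check your own target, compare fluorescently tagged strains with ADH1-driven, TDH3-driven and no receptor at 0, 30, 60 and 120 minutes. Subtract background and normalize all signals to the no-receptor strain. More final signal with TDH3 than with ADH1 means a real penalty. Equal final signal from a lower start means TDH3 only adds basal loss. Less final signal suggests receptor was limiting only if the fractional drop from that strain's own start is also larger.

## Where the promoter ranking applies

This holds for abundant, C-terminally tagged proteins in log-phase W303 yeast in glucose medium. Check first for scarce targets, other receptors or degrons, other growth conditions and other organisms, and don't assume that full-length or multicopy ADH1 constructs behave the same way.

Moving from the weak RNR1 promoter to ADH1 does speed depletion, but only slightly. RNR1 is adequate except for the most abundant targets.

## Choosing the promoter

Start with single-copy, shortened ADH1. Move to TDH3 only if a side-by-side comparison shows less target remaining at your measurement time, with acceptable basal loss.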